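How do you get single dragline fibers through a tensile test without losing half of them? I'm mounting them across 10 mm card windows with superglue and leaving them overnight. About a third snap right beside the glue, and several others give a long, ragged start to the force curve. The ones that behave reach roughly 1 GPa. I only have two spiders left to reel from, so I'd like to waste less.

You probably have two mounting problems: bending or a stress concentration at the glue edge causes the breaks, while slack or slipping causes the ragged starts. Reaching 1 GPa suggests the silk itself is fine. I'd change these things, in order:

1. Get the alignment right. Mark a centerline on each card, tape the fiber along it, and line that up with the load axis. An angled fiber kinks where it leaves rigid glue.

2. Keep glue out of the window. Thin superglue wicks along silk and leaves a brittle sheath. Try a tiny bead of five-minute epoxy at each edge, cured overnight. Gel superglue is a good alternative for quicker mounting, but cure it uncovered so fumes don't deposit on the fiber.

3. Mount with barely any slack. Clamp the card close to the glue, then cut both sides with fine, sharp scissors while watching the force. A flat start is just slack, whereas sawteeth suggest peeling glue, slipping or cut card edges rubbing. Removing a few millimeters from each side prevents the rubbing.

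4. Check that you have one filament. Dragline often comes as a pair, sometimes with finer silk attached, and the strands take up load separately. Inspect at about 400× and separate or reject doubles.

Before reeling again, compare five old-style mounts with five epoxy mounts using leftover silk, at about 1 mm/min and similar humidity. Film them under magnification to distinguish straightening from slipping. If edge breaks persist, try a more flexible adhesive or a small silicone bead where the fiber exits.

Some existing curves may be recoverable. Where the only problem was slack, set zero strain at the start of loading and add the slack to the gauge length. Glue-edge breaks can still give a modulus, though only a lower bound on strength.

Your two spiders can usually be reeled again every few days if you keep sessions short and offer food and water afterward.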